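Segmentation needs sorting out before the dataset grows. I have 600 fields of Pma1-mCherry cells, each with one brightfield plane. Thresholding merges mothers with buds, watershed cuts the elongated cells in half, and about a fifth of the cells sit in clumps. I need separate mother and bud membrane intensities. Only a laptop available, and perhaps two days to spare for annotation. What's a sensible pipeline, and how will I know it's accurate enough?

I'd use YeaZ with its brightfield weights, since it is trained to separate yeast buds and runs on a laptop. Segmenting on brightfield also keeps mCherry brightness from biasing the outlines. Try ten fields first, and if clumps fail, fine-tune Cellpose cyto3 on 20 to 30 corrected fields.

Pair buds with mothers by size and neck contact, flagging ambiguous pairs. Align the channels, then measure background-subtracted median intensity in a roughly three-pixel membrane ring, excluding necks and cell contacts.

Reserve one day to annotate about 200 test cells from separate fields, including clumps. Aim for 90 to 95% correctly split and paired, with intensities within 5 to 10% of manual values and errors well below your expected effect. Check small buds separately, because they naturally carry little Pma1.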